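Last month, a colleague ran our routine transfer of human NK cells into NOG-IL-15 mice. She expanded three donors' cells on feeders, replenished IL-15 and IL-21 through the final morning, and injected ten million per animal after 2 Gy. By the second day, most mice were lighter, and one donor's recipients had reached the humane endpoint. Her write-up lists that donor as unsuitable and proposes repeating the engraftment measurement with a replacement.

Wash the cells and culture them without any cytokines, even IL-15, for the last two to four days, starting with two for every donor. Cells injected straight from expansion are still activated and can cause exactly this rapid, donor-dependent weight loss, so replacing the donor leaves the problem in place. Resting can prevent it without sacrificing engraftment. Her radiation dose probably contributed, and she should use 0.9 Gy four days before transfer. Because evidence is sparse and other labs' findings differ, she should first pilot all three donors with daily weighing and irradiation-only controls.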